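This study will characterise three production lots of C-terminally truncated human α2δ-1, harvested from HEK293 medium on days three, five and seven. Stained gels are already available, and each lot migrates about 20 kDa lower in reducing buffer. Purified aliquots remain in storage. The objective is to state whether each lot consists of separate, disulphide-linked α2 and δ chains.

Gel shifts will not determine classification, because mostly uncleaved soluble α2δ-1 can show the same drop. Each lot will undergo δ-specific blotting and intact mass measurement, both with and without reduction. We will call a lot predominantly uncleaved if its reduced main species retains δ signal and essentially all its mass, with little free δ. We will call it predominantly cleaved if that species loses δ signal and about 11 kDa plus glycans. Discordant lots will be retested after denaturing reduction. Conclusions will be qualitative, since neither assay precisely measures the cleaved fraction.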